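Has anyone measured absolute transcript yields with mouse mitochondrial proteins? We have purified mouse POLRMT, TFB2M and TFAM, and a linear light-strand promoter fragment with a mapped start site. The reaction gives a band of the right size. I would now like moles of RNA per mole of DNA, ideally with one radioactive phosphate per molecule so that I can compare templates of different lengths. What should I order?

Most people would buy a dinucleotide primer or, on seeing repeated bases at the start, a trimer shifted to end on the first different base. Both are poor choices at human LSP, whose transcript starts with a run of three. There the dimer slips or adds +4 prematurely and stalls, and the supposedly anchored +2 to +4 trimer is used inefficiently. The homopolymer matching +1 to +3 is the one that primes well.

I would therefore make your own +1 to +3 RNA trimer the first candidate, repeat or not, and label its 5′ phosphate. The evidence is qualitative and human, so you must retest it with mouse components.

If your start has a repeat, give the primer that nucleotide by itself and watch for a slippage ladder. In another tube, give only the +4 nucleotide and look for efficient one-base addition. Then insist on full-length RNA with all four unlabeled NTPs, since a single addition may lead nowhere.

Once it passes, use saturating primer and a linear-phase time point. Multiply primer concentration by run-off counts over total lane counts, unextended primer included, and divide by DNA concentration to get primed transcripts per template.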